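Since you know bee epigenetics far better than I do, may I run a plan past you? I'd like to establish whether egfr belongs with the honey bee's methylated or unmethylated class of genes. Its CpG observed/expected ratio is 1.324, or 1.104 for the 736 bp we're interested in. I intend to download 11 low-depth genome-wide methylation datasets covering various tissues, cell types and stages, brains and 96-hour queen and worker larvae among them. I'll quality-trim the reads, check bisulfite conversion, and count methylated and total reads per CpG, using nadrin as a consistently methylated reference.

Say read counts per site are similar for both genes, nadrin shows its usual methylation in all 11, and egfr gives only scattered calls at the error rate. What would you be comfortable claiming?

I'd start from the sequence. Germline methylation depletes CpGs over time, so ratios of 1.324 and 1.104 already lean towards the bee's unmethylated class, though the reads are the stronger evidence.

Could low depth hide methylation? At one site in one sample, certainly. But methylated bee genes typically carry multiple heavily methylated exonic CpGs, largely consistently across tissues. I would have to miss those in all 11 datasets while detecting nadrin every time at similar coverage, which is very unlikely.

I also wonder about methylation confined to a rare cell type or brief stage. That could disappear into the error rate, but it wouldn't make egfr a conventionally methylated gene. Substantial caste-specific methylation at 96 hours should show in the larval datasets once reads are summed across sites.

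So I'd be comfortable claiming that egfr belongs to the unmethylated class, with no methylation detectable above background in the tissues, stages and castes examined. I'd report pooled counts and an upper confidence bound for both the gene and the 736 bp region, beside the conversion error, without claiming that every CpG is unmethylated in every cell.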